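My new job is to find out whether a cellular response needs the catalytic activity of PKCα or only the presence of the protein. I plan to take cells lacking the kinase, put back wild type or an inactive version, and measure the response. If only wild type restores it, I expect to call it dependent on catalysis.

One failed rescue won't support that. Equally inactive PKCα mutants can behave differently in cells, probably because they bind ATP unequally, so mine could lose more than catalysis. Labs disagree in their findings here, which means checking in my own cells. I need empty vector, wild type, D463H and D463N, with the proteins matched near endogenous levels. I'll follow their dephosphorylation, degradation and detergent partitioning after stimulation, and give most weight to the mutant that tracks wild type. D463H is the best bet, but I'm ordering both.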